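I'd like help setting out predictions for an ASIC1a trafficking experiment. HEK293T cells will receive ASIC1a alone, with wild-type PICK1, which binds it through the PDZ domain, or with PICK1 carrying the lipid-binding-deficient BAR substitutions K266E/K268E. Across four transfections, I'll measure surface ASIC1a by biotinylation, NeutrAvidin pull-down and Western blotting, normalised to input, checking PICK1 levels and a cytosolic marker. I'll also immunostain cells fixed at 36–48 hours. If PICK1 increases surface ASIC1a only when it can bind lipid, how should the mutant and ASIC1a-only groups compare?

The mutant and ASIC1a-only groups should have about the same surface-to-input ratio, with wild-type PICK1 above both. If you set ASIC1a alone to 1, the mutant should sit near 1 within the scatter of your four transfections.

Under your hypothesis, PICK1 has to hold the channel through its PDZ domain and engage membranes through its BAR domain. The mutant can do only the first, so it gives no increase. It could lower surface ASIC1a by trapping the channel or competing with endogenous PICK1, but your hypothesis doesn't require that.

The same result would appear if the substitutions also abolished ASIC1a binding, but that is unlikely. Residues 266 and 268 belong to a positively charged membrane-binding patch in the BAR domain, whereas the channel's C-terminal tail binds the separately folded PDZ domain, roughly 150 residues earlier in the sequence. Reversing two surface charges should weaken attraction to acidic lipids while leaving that pocket intact. Gross destabilisation would probably show up as low PICK1 on your blot or aggregates in your staining.

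In the fixed cells, expect wild-type PICK1 to form clusters with ASIC1a and the mutant to look more diffuse, with ASIC1a distributed much as it is alone. With comparable PICK1 levels and no cytosolic marker in the pull-down, a rise with wild type alone would support a requirement for lipid binding.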